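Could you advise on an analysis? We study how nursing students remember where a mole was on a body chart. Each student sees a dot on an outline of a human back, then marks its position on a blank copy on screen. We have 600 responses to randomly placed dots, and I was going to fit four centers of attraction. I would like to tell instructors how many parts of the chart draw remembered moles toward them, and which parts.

Fitting four prototypes is customary, but it returns four whatever the truth, merging neighboring regions and shrinking bands to points. Relocating them to the shoulders and hips leaves that number untested.

One reproduction carries little bias, so let it accumulate. Seed about 500 chains uniformly. Show chart and dot for one second, wait one second, and collect the answer on a randomly shifted chart. That answer becomes the dot for a student new to the chain. Run about 20 rounds, more if the distribution is still moving.

Smooth the endpoints with a Gaussian about 0.025 of image size wide. Expect graded concentrations near the outline and its angles. Describe their position, strength and elongation, counting only those present in both halves of the chains and at several widths. Quote exposure and smoothing with the count, since brief glimpses can simplify the map.

Before calling these regions attractors, check that neighboring errors align more often than chance, because dots also collect where noise is low. The map will describe your students as a group.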